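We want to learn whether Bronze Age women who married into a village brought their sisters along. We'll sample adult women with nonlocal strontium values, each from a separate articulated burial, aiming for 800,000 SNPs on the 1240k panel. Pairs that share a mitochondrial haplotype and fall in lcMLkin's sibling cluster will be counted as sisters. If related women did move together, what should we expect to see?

Sampling one woman twice is no concern with separate articulated skeletons. My hesitation is that your conclusion depends on a category assigned from a single estimate, with nothing else able to contradict it. When a long record is reduced to one value, a misplaced case can sit comfortably among correct ones, because the pattern that would expose it has been discarded.

Your clusters rest on k0, the estimated share of the genome with no allele identical by descent. Expect sisters near 0.25 and most mother–daughter pairs near zero. But a mother who arrived with her grown daughter would also pass your isotope and mitochondrial criteria. If their k0 came out high, you would count them as evidence that sisters married into the village together.

So expect a sibling cluster whose membership is provisional. It can contain a parent and child even when both exceed 500,000 SNPs, though the evidence is too thin to give a rate or a cause.

Before counting, impute each woman separately with GLIMPSE and use ancIBD to find shared segments longer than 12 cM. Sisters should share roughly three quarters of the autosomes, whereas mother and daughter share almost all, in fewer pieces. Also trace pseudo-haploid mismatch along each chromosome in 1 Mb windows, smoothing as needed. With an unrelated average of b, sisters show long stretches at 0.5b, 0.75b and b, while mother and daughter hold near 0.75b. Count a pair as sisters only when both plots support it.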